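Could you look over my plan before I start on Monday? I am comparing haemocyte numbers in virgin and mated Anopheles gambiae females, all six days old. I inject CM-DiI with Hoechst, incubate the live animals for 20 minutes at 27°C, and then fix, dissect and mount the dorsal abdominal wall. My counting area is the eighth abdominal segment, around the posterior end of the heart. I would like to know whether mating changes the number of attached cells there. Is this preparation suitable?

Yes, go ahead and dissect. The time to worry about this preparation is when you count in the thorax or first abdominal segment. Damaged flight muscle absorbs CM-DiI and outshines neighbouring haemocytes, so those regions need to be viewed through the cuticle of a whole animal. Your cells are in segment eight, at the opposite end of the abdomen, where whole and dissected mosquitoes give similar counts.

Label both groups from the same fresh dye mixture, and keep the injection wound small and well away from the posterior segments. Fix and dissect as you intended, taking care to keep the tip of the abdomen undamaged. Lay each dorsal wall flat, because folds make neighbouring cells difficult to separate.

Before scoring anything, write down the landmarks that bound your area and ask a colleague to code the slides. Count the CM-DiI-positive cells that have a Hoechst-stained nucleus, using the same microscope settings throughout. Process virgin and mated females together on each day, and compare the groups using one count per mosquito.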